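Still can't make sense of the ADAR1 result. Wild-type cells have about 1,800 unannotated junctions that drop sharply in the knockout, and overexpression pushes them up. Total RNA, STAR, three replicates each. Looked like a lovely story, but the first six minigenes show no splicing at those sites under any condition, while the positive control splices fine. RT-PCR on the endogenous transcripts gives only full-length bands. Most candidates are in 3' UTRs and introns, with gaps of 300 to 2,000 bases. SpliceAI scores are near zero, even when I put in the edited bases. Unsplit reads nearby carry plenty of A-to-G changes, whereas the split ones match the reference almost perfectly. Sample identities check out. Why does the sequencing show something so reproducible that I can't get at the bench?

These are most likely alignment artifacts caused by real editing. ADAR1 heavily edits repeats in introns and 3' UTRs, especially Alus in human cells, and total RNA is rich in them. An edited read mismatches its true locus, but part of it may match a nearby repeat copy that has genomic Gs at those positions. STAR then scores a split alignment higher and invents an intron. That explains the ADAR1 dependence, the suspiciously clean split reads and your negative bench results.

To check, take reads from twenty junctions and align them without gaps, extending from each anchor in turn. If one placement fits with only A-to-G differences (T-to-C on the opposite strand), you have your answer. Also intersect the junction ends with RepeatMasker, expecting related repeats in the same orientation.

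Then run EASTR on every BAM. It removes alignments at suspect junctions by testing flanking sequence similarity and genomic copy number. Compare the flagged fraction across conditions, then recount the junctions. Don't filter on repeat overlap alone, since some such junctions are real, or trust canonical motifs and replication, which artifacts can pass. You can cross-check with an editing-tolerant method, such as HISAT-3N set for A-to-G changes. Tightening the mismatch filter won't help, because the false alignments are the clean ones.

If some reads still need a gap, look for short direct repeats at the boundaries, which suggest template switching during reverse transcription. Retest those with a thermostable reverse transcriptase or direct RNA sequencing.

I'd pause the minigenes. Any real ADAR1-dependent splicing will be easier to find among the survivors, though they'll still need RT-PCR confirmation.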